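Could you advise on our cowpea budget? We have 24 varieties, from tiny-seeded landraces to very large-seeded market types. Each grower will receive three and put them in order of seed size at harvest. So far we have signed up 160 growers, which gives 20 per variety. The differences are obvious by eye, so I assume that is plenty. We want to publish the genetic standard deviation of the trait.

Budget for potentially more than 100 growers per variety, or publish only the order. About 30 generally suffice when genetic standard deviation is below twice the residual, but such obvious differences suggest yours is higher. Your largest and smallest types will rarely change places, so their estimated means will have enormous variances. Weighting those means by inverse variance then nearly discards both extremes, understating the spread. These thresholds are rough, simulation-based guides, so before recruiting, simulate and analyze rankings from your design at ratios of two and above, increasing replication until the bias is acceptable.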